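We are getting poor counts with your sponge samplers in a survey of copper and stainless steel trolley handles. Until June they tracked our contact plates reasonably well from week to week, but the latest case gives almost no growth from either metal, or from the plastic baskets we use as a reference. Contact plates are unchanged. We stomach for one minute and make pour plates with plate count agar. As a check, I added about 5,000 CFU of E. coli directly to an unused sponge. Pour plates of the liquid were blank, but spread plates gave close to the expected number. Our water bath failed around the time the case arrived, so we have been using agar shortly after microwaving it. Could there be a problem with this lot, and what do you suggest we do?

The likeliest cause is that your agar is too hot when poured. Your spread plates recovered nearly all the E. coli from the same sponge liquid, so the sponge released live cells and the loss came at the pour plate step. Freshly microwaved agar can easily be hot enough to kill them, and the timing fits your water bath failure.

We suggest the following:

- Hold melted agar at 44 to 47 °C in a borrowed bath or an incubator. Check with a thermometer in a matching bottle of water heated alongside it, since an incubator cools agar slowly.
- Confirm the cause by plating about 100 CFU of E. coli, without a sponge, in hot agar, in tempered agar and on a spread plate. Only the hot pour should fail.
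- If the tempered pour also fails, try fresh agar melted only once.
- Meanwhile, use spread plates, or membrane filtration for low counts. Spreading 1 mL across three well-dried plates preserves your detection limit.

Your results give no reason to stop using this lot. If field counts stay low with tempered agar, send us the lot number and counts so we can investigate, ideally with a comparison against another lot.

Please treat pour plate results since the bath failed as invalid and resample those sites. Your contact plate data remain usable.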